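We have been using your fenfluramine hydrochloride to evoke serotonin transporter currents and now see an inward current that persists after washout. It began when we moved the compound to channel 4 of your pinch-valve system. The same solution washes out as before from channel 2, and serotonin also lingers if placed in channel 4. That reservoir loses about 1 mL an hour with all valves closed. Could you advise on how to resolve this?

The channel 4 valve is most likely not sealing, letting drug seep in during washout. Normal washout from channel 2 indicates that your fenfluramine is fine.

- Reseat the tubing fully in the valve. Replace it if flattened or stiff, matching the specified material and dimensions.
- Check for wet fittings and confirm that reservoir pressure is within specification.
- Flush the manifold and replace the downstream tubing to remove residual drug.
- Fill with saline and leave the valves closed for an hour. The level should hold, and serotonin should then wash out as quickly as from channel 2.

If it still leaks with new tubing, contact us about valve repair or replacement. Meanwhile, use channel 2 with channel 4 emptied and clamped, and repeat recordings made during the leak, as their baselines may include drug.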